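# Reserpine added during extraction can leave VMAT2 empty, but binds after purification

When preparing a transporter for cryo-EM, it is natural to add a reputedly near-irreversible inhibitor during extraction and expect a bound structure. Yet truncated human VMAT2 from Pichia pastoris, given 0.1 mM reserpine at lysis and 0.4 mM during DDM solubilization, yields an empty, lumen-facing structure after drug-free purification in LMNG/GDN at pH 8.0. Dosing again after purification yields a reserpine-bound, cytoplasm-open structure, without the proton gradient that normally stimulates binding. Whether the early drug binds poorly or is lost later isn't established.

Early reserpine also shifts some VMAT2 to high molecular weight on size exclusion. The extra mass is host cytochrome c oxidase, and both structures come from this complex. How reserpine promotes the association is unknown. Don't assume that the unshifted peak is also empty, as the oxidase might select empty transporter.

1. Dose the purified protein. Incubate with 100 µM reserpine for 2 hours on ice, and start there for tight inhibitors of similar transporters. This also works for tetrabenazine, and enough of either drug survives one drug-free size-exclusion run to give a bound map. For weak ligands, 1 hour on ice without washout works with 3 mM serotonin, 10 mM histamine or 1 mM amphetamine.

2. Don't read a size shift as occupancy or oligomerization. Identify the species by gel and by mass spectrometry against the host proteome. The oxidase complex is yellow and gives multiple bands.

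3. Keep the oxidase complex for reconstruction. It reaches about 3 Å, whereas the transporter alone gives a low-resolution map. Dose twice: during extraction to obtain the particle, and after purification to fill the site. The association is probably nonphysiological and isn't detected in untreated HEK293 cells, but the reserpine, tetrabenazine and serotonin structures match independent ones.

4. Don't assume that early dosing always fails. Reserpine loaded into permeabilized HEK293T cells with ATP at 37°C remains measurably bound through DDM extraction and brief drug-free washes, so loading energized membranes works for short binding assays. Whether the early-versus-late difference extends to oxidase-free or full-length VMAT2, or to other transporters, inhibitors, hosts or detergents, isn't established.

5. Results differ between labs, so check this on your own material. Measure drug per transporter in each size-exclusion peak by radiolabel or LC-MS, before and after the late dose, removing free drug and subtracting micelle background with a nonbinding mutant or competitor. Keep the dose after purification unless early dosing alone demonstrably fills the site.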